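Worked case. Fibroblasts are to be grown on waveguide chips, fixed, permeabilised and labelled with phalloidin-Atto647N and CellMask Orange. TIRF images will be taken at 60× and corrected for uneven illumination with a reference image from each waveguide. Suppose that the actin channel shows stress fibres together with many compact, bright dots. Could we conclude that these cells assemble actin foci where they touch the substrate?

Patchy excitation might be the first concern, but the reference correction addresses it. The harder problem is that the evidence consists of small bright objects at a surface that has received two labels. A combination of labels can leave deposits that a single label does not, and surface illumination lights these at least as well as anything in the specimen.

In tissue cryosections on such chips, phalloidin combined with CellMask produces dense spots of actin label on the waveguide. The mechanism is unknown, so their occurrence with whole fibroblasts is a suspicion. If they do occur, those lying under a cell could pass for contact structures, and the number of foci would be overstated. The conclusion is therefore premature, although the stress fibres remain interpretable.

The suspect is the pairing, and changing the fluorophore is no answer, because the Atto565 conjugate is affected too. Prepare sister chips, one with phalloidin alone and one with both stains, and image them at identical settings, including areas between cells. Dots caused by the pairing should be missing from the first. If they persist there, they need another explanation, which may include real foci. Meanwhile, count actin structures only on phalloidin-only chips. Record membranes on a separate chip, and since membrane dye binds the waveguide, first bleach through it until the cell-free background stops falling.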